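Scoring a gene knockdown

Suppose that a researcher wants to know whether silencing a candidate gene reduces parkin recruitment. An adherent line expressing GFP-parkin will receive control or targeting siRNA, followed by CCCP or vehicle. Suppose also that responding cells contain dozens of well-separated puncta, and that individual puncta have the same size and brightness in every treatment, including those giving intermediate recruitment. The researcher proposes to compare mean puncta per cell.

A count is informative when a change in recruitment changes the number of objects. It can fail to register partial inhibition in cells that concentrate parkin into one or two large bodies, as overexpressing SH-SY5Y cells can. Such cells are better scored by punctum area and by brightness relative to the cytoplasm.

Here the puncta are numerous, distinct and alike across treatments. Each represents about the same amount of parkin, so less recruitment means fewer puncta, and the ordinary analysis applies.

Outline the cells and detect puncta with one set of parameters for all wells. Divide the total puncta in each well by the number of cells analysed, including those with none. Verify that the knockdown worked and that CCCP raises the count in control cells. Then compare targeting and control siRNA under CCCP, treating independent transfections as the replicates and reporting the difference with a confidence interval.

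The researcher should proceed with mean puncta per cell and read a reproducible fall as reduced recruitment.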